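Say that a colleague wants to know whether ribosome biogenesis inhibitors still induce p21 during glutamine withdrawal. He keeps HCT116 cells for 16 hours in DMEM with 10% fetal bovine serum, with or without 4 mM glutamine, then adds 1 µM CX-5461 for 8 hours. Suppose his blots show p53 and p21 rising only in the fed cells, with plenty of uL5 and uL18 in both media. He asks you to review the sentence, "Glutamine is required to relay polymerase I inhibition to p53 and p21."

The sentence assumes that polymerase I was inhibited in the starved cells, and nothing on these blots shows that. In glutamine-deprived HCT116 cells, 1 µM CX-5461 fails even to lower pre-rRNA. The cells keep making uL5 and uL18, but p53 stays flat. At 10 µM, pre-rRNA falls and p53 rises, so his dose can make a functioning pathway appear disconnected. He should repeat the experiment as follows.

1. Keep the two media and the 16-hour pretreatment, including the serum, glucose and other amino acids. When all of those are removed, even 10 µM lowers pre-rRNA without raising p53.
2. Treat cells in each medium for 8 hours with vehicle, 1 µM or 10 µM CX-5461. The higher dose is the essential addition.
3. Give separate wells AMG 232. This MDM2 inhibitor stabilises p53 without glutamine and serves as the positive control.
4. Blot for p53 and p21, and measure pre-rRNA in matched wells by RT-qPCR of the 5′ external transcribed spacer.
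5. Divide each normalised value by the vehicle value from the same medium, so that starvation is not counted as a drug effect.
6. Read pre-rRNA and p53 together. Keep 1 µM wherever it moves both, and use 10 µM, or titrate down from it, where only that dose does. If pre-rRNA alone falls, examine translation and the AMG 232 lane. If p53 alone rises, suspect DNA damage and blot for γH2AX. If neither dose moves anything, test the stock and label nascent RNA.

The p53 rise at 10 µM could come from DNA damage, so he should call it nucleolar stress only if depleting uL5 or uL18 shows that it depends on them. For now, he should delete the sentence and judge p21 induction in the starved cells at 10 µM, with pre-rRNA and p53 shown beside it.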